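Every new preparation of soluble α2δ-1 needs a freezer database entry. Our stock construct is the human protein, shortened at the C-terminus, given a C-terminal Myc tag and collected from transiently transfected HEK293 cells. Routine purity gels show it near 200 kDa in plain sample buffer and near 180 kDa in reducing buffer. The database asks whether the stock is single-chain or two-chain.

1. Leave that field pending after staining, because largely uncleaved protein can produce this downward shift.
2. Probe both lanes for Myc, since the tag follows δ. Signal at 180 kDa after reduction identifies uncleaved chains.
3. Include the 25 kDa region, where liberated δ appears.
4. Compare reduced and unreduced intact masses, because true release subtracts about 11 kDa plus glycans.
5. Enter "mostly single-chain" when the main species keeps both tag and mass. If only one is kept, repeat with denaturation, as incomplete reduction can mask cleavage.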